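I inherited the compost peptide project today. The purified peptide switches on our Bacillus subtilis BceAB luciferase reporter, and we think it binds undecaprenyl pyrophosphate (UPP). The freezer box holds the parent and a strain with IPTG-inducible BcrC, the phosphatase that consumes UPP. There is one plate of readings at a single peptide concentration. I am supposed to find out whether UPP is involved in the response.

My first impulse is to add IPTG and look for less light. But extra BcrC can cost roughly half the output even with drugs that bind something else. Healthy growth and colony counts would not rule that out.

What I need is a change in the dose required. Complex formation goes roughly as peptide times UPP, so more UPP should mean less peptide for the same response. Deleting bcrC should accumulate UPP and is probably my cleanest test.

I'll run subinhibitory series from zero to the plateau, reading luminescence per OD at about 30 minutes. After inspecting raw plateaus, I'll scale each strain between its own extremes and fit y = 100/(1 + (EC50/dose)^h), with EC50 the midpoint and h the slope. An extra sum-of-squares F test will compare shared and separate midpoints.

Mersacidin gets identical treatment because it activates BceAB through lipid II. I'll believe UPP matters if only our peptide's EC50 drops, though that won't prove binding. Other groups have had uneven success, so I'll first check my setup with bacitracin.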